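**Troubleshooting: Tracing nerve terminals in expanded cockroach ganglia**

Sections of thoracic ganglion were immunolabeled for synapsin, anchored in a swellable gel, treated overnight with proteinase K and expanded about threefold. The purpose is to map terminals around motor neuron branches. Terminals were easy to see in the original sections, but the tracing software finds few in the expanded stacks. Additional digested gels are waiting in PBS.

**Likely cause:** Processing removed fluorophores, and swelling diluted the survivors roughly 27-fold. Raising detector gain also amplifies noise.

**Fix:** Stain the waiting gels again, because digestion need not eliminate antibody binding. Wash away remaining protease and repeat the primary at its original concentration and duration. Wash, incubate in 1:250 secondary for two days at 4 °C, then wash and expand.

**Check:** Evidence is limited and may not transfer to this tissue. Image once-stained and no-primary gels at identical settings, and keep the extra round if specific signal improves.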